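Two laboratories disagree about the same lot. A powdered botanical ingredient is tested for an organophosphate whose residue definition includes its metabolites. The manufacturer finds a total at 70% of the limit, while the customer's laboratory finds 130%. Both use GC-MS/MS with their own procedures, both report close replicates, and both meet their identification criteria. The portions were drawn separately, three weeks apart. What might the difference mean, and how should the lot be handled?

The likeliest explanation is a systematic difference between the methods, although the portions could really differ. Quarantine the lot until that is resolved, and don't average the results. Close replicates and correct identification don't establish accuracy. With the 50% expanded uncertainty often used for pesticide residues, these results overlap, and neither clearly establishes compliance or exceedance.

First compare the results compound by compound, which may settle it without new testing. One laboratory may omit a metabolite, convert to parent equivalents differently or treat results below quantification differently. If the parent agrees but the totals don't, concentrate here. Oxons, sulfoxides and sulfones can behave poorly in GC, and a method that oxidises residues to a common product can give a different total. Check recovery and moisture corrections at the same time.

If the gap lies in paraoxon-methyl or fenchlorphos oxon, the lower result may be the wrong one. In some herbal extracts these can read about half their true level against solvent standards, possibly because the protectant gulonolactone interacts with the matrix. Ask what calibration and protectant each laboratory uses, and check by standard addition.

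If all components differ by a similar factor, look at calibration and extraction. Solvent standards can inflate results through matrix enhancement, while extracting a dry powder without soaking can leave residues behind despite good spike recoveries. Standard addition addresses the first, and about 30 minutes of hydration addresses the second.

Sampling comes next, because a poorly blended lot can vary this much. Three weeks of storage could shift parent into metabolites or lower the total, but it shouldn't raise a fully measured total expressed as parent.

To separate these causes, take increments from across the containers, homogenise them and split the composite three ways. Have both laboratories analyse a portion in the same week, along with a shared standard containing every component. Disagreement on the standard points to calibration solutions or instrumental measurement, while disagreement only on the powder points to extraction or matrix effects. Agreement on both implicates the original portions, which can then be exchanged.

Agree on the decision rule in writing before retesting. If the dispute remains, send the third portion to an accredited independent laboratory, preferably using LC-MS/MS. Release the lot only if the full residue complies and the investigation accounts for the high result.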